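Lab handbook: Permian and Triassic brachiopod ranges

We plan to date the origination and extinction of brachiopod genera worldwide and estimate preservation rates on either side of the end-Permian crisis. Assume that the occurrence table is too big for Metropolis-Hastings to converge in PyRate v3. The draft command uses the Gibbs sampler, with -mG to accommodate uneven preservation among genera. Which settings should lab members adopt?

1. Delete -mG from the command. On some large brachiopod tables, it makes Gibbs chains jump even after they appear settled. Without it, preservation rates and origination and extinction times are nearly the same as Metropolis-Hastings estimates.

2. Record that the model now ignores preservation differences among genera, since matching another sampler does not prove accuracy.

3. Examine full traces and compare preservation rates in every bin across ten age-randomised replicates, because individually steady runs may conflict. Investigate large gaps with new seeds on the same ages, and pool only converged chains.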